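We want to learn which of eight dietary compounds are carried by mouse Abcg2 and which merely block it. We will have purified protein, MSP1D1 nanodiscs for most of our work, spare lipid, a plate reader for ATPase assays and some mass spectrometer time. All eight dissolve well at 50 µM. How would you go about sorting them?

Your most convenient readout, ATP consumption, compares a working pump with an idling one. Wherever the surroundings make idling fast, real cargo can reduce consumption just by taking longer per cycle. If discs accelerate mouse Abcg2, you could file transported compounds as blockers.

For the mouse protein this is only a suspicion. Human ABCG2, though, is stimulated by topotecan in liposomes and slowed by it in nanodiscs, probably through slower closure, while estrone-3-sulfate stimulates in both.

So sort by transport. Make proteoliposomes and measure uptake by mass spectrometry, with and without ATP, including protein-free vesicles. Run ATPase assays at 50 µM in both formats, alongside drug-free, known stimulator and known inhibitor controls, to see whether any effect reverses. Call a compound a substrate if it shows Abcg2-dependent, ATP-driven uptake, even when it slows the discs.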